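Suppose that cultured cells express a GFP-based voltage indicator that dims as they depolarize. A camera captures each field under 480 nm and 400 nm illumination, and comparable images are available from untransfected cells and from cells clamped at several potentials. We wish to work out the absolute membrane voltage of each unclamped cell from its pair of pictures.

Indicator in internal compartments can be dark at 480 nm, bright at 400 nm, and indifferent to plasma membrane voltage. Let M denote membrane fluorescence, C this internal contribution, and B background including autofluorescence. Summing over a cell gives

F480 ≈ M480 + B480 and F400 = M400 + C + B400.

Untransfected cells supply only B. Subtracting it leaves the ratio R/(1 + c), where R = M480/M400 and c = C/M400. Lower ratios mean depolarization, and near rest, c = 0.1 can cost around 10 mV. Since every cell has its own c, no shared calibration removes the error.

We must therefore bring c toward zero through our choice of pixels. Outline a narrow peripheral strip at 480 nm, cut out parts meeting internal 400 nm spots, and take both background-corrected means from what remains. Measure clamped cells likewise and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Rearranging gives

V = Vhalf − k·ln[ΔR/(Rmax − R) − 1],

which is useful away from the plateaus.

The internal contribution is documented only qualitatively, for rEstus in HEK293T cells. Test for it by thickening the strip inward and watching for a falling ratio.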